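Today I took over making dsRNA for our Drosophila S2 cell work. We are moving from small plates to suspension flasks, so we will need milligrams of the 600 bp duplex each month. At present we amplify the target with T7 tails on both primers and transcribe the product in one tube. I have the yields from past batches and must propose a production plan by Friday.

Most people would just multiply the reaction volume. But our promoters face each other, probably making polymerases clash, and that costs roughly three- to sevenfold in yield. I will instead clone two direct repeats of the target, with outward-pointing T7 promoters between them, about 225 bp apart. Three terminators will follow each transcribed copy. After cutting the backbone and transcribing, I will trim with RNase T1 and add DNase before purification, which should leave fewer apparent multimers than run-off. Few targets have been tested, so I will first compare both templates at small scale.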